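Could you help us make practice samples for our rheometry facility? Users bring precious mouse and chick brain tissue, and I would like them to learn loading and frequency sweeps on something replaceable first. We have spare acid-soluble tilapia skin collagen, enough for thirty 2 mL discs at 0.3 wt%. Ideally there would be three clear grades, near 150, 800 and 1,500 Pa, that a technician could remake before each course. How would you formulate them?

I would set the discs chemically with EDC and NHS, always at ten moles of EDC per mole of NHS. The common two-to-one mixture responds irregularly to dose, which would make your grades awkward to adjust.

1. Aim for final EDC concentrations of 22, 50 and 100 mM, with 2.2, 5 and 10 mM NHS respectively. Dissolve them in water, keeping NaCl uniform.
2. Blend ice-cold with the pH 3 collagen and spin briefly in the cold. Omit neutralizing buffer to keep the discs clear.
3. Cast in 35 mm dishes, hold at 25 °C overnight, and wash through six 40-minute changes of PBS.
4. Assign each grade its measured storage modulus at 37 °C after 24 hours.

Do not try for an extra-soft grade at 10 mM EDC, as it will be too unstable to handle. Likewise, 200 mM would nearly duplicate your firmest grade because the response saturates.

Transfer between collagen lots is unproven, as is shelf life, so measure a spare disc of each grade before every course.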